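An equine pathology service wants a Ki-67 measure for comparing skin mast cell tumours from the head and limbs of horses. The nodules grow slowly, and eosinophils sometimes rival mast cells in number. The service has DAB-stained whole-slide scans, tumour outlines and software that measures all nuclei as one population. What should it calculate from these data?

Brown nuclei have two origins. Mast cells label at rate m, while other cells score positive at rate e, through weak nonspecific granulocyte staining or stromal labelling. If those others make up a fraction f of nuclei, then:

Observed index = (1 − f)m + fe = m + f(e − m).

Unstained eosinophils therefore dilute the index, but it is inflated once e exceeds m, a low bar in slow tumours. Expressing positives per area removes none of the false ones.

What can separate the sources is intensity. Measure mean DAB in nuclear centres and start by calling values below 70 strong, where 0 is darkest and 255 lightest. Shift that limit on eosinophil-rich slides until eosinophils drop out and distinctly labelled mast cells remain. Then calculate:

Score = strong nuclei / tumour area in mm².

Keep the percentage and weaker counts, because some proliferating cells are pale. This reasoning is borrowed from dogs and needs checking in horses with overlays, manual counts and double labelling. Treat scores as unreliable where inflammatory cells exceed 10% of tumour cell numbers, and repeat the site comparison without them.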